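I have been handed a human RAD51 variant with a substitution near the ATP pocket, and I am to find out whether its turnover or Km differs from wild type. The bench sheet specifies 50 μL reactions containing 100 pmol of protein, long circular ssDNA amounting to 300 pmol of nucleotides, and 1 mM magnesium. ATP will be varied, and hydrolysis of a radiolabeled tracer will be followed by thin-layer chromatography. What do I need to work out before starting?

I will begin with the concentrations. In 50 μL, 100 pmol of RAD51 is 2 μM and 300 pmol of nucleotides is 6 μM. A large surplus of long ssDNA would concern me, because it lowers the wild-type rate and can cover up a turnover defect. This sheet gives 3 nucleotides per protomer, exactly where I would want to compare them. The DNA can stay as it is, and the rest is routine kinetics.

1. I will measure both protein stocks by the same method, since any concentration error passes straight into turnover.

2. I will prepare about eight ATP concentrations reaching 1 mM, spaced to fall on both sides of Km. Protein, DNA and buffer will be constant, and each ATP level will have a blank without enzyme.

3. After warming the mixtures to 37 °C, I will start them with ATP and quench aliquots in EDTA at several times. I want to stay below roughly a tenth of the ATP consumed, so the lowest concentrations will need the earliest sampling.

4. I will separate product from ATP on the plates, calculate the fraction hydrolyzed, and subtract the blank. Multiplying by the starting ATP concentration gives product concentration, and its slope against time gives the initial rate.

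5. For each protein, I will fit v = Vmax[ATP]/(Km + [ATP]) to the untransformed rates and inspect the residuals. Turnover is Vmax divided by 2 μM.

6. I will repeat the series on separate days, always running the two proteins together, and compare the constants with their confidence intervals.

Those fits answer the question I was given. A lower Vmax would mean slower turnover, while a higher Km would mean that the variant needs more ATP to reach half its maximum rate. I will follow the bench sheet unchanged and make up the ATP dilutions first.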